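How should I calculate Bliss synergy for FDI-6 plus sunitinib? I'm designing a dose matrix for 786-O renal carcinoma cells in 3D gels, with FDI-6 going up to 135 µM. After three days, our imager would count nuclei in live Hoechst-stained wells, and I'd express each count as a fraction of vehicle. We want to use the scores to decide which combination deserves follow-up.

Bliss predicts a remaining fraction of A × B, where A and B are the fractions remaining with each drug alone. Sort out those inputs first. Three days of 135 µM FDI-6 leaves about half the 786-O cells in a gel with no Hoechst-visible nucleus, and your imager would score them as gone. Lower doses and combinations may be affected differently, so you can't rely on the error cancelling.

Run vehicle, each top single dose and the top combination to day three. Stain live for 30 minutes with 2 µM calcein-AM for living bodies and 4 µM ethidium homodimer-1 for dead cells, adding 5 µg/mL Hoechst 33342 with 8 minutes left. Overlay with transmitted light and focus through about 100 cells per condition.

If treated bodies lack Hoechst while vehicle cells at comparable depth stain clearly, try calcein segmentation with no nucleus requirement. Add bodies seen only by ethidium or transmitted light, retain thin or protruding shapes, and log unsplittable clusters as colonies. Compare against blinded manual counts, since good recovery of affected cells isn't guaranteed.

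Attribute DNA pieces to their enclosing bodies so they don't inflate totals. Tabulate the fractions with undetectable and fragmented nuclei alongside nuclear size. Then wash, fix, permeabilize and restain with a far-red DNA dye. Calculate synergy only from counts you have verified.

A reader replies: "That's odd. Do we know what's actually happening to the nuclei?"

The cause isn't settled. They could be breaking up and dissolving, or FDI-6 could be quenching Hoechst or reducing its uptake. Let the far-red stain decide your next move. If it brings the nuclei into view, use that fixed protocol across the matrix. If they stay invisible while vehicle nuclei stain well, report nuclear loss, measure viability separately and score synergy from the verified body counts.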